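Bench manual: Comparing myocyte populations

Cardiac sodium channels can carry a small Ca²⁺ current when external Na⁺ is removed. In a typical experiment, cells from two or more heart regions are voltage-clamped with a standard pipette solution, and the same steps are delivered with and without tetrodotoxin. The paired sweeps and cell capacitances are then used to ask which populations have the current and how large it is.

1. **Use 150 mM N-methyl-D-glucamine as the main pipette cation, because it is impermeant.** The customary Cs⁺ or K⁺ flows outward through sodium channels and can entirely conceal Ca²⁺ influx. Subtraction cannot remove this efflux, since tetrodotoxin blocks it as well.
2. **Exclude Cs⁺, K⁺ and Na⁺ from salts and titrants, and dialyze thoroughly.** Any remaining inside will oppose the signal.
3. **Compare tetrodotoxin-sensitive current densities only under these conditions, matched across groups.** With Cs⁺ or K⁺ inside, a population with less Ca²⁺ current may appear to have none.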